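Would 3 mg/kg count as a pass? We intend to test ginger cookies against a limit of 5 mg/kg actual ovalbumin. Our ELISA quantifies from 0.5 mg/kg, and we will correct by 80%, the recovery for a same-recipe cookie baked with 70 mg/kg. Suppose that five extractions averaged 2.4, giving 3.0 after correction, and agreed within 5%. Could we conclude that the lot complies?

Best answer: Look at the distance between where your factor was obtained and where you would use it. Extrapolation makes distant cases look like the starting one. In colloid work, scaling from long polymer chains suggests that a modest dose of short ones will clump coated beads, when far more is needed.

You would be assuming that a trace cookie behaves like one at 70 mg/kg. Yet ovalbumin recovery can fall to 35–40% at 3–6 mg/kg. The evidence is from one kit and recipe, with no known cause, but at 40% your reading means 6 mg/kg. Close agreement cannot reveal that bias, so you could be passing a failing lot.

Divide the reading by the limit: 2.4/5 means that the lot fails if recovery is below 48%. That is plausible, so hold it. Bake references with egg at 0, 2.5, 5, 10 and 25 mg/kg of finished cookie, extract them with the sample, and interpolate. Release only if it reads below an independently made 5 mg/kg reference by more than your measurement uncertainty.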